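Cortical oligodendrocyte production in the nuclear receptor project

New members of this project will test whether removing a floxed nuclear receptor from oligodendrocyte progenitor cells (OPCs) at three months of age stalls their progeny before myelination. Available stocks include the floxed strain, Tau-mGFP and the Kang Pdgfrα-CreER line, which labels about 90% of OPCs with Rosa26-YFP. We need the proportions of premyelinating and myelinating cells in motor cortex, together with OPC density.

Labeling specificity belongs to a driver and reporter as a pair. Kang combined with Tau-mGFP can produce CNS-wide fluorescence that obscures individual cells, even with just one tamoxifen dose. This has not been widely replicated, and its mechanism is unknown.

1. Breed Tau-mGFP to the weaker Rivers Pdgfrα-CreERT2 driver so that cells can be told apart. Confirm the stock's origin, as the names are easily confused.

2. Require clearly separated lineage cells at 7 and 30 days before scaling up. Include vehicle-treated and Cre-negative mice to reveal background labeling.

3. Co-stain GFP with PDGFRα, or labeled OPCs will be mistaken for stalled oligodendrocytes. Divide PDGFRα-negative cells by the presence of internodes. Expect roughly a fifth of labeled cortical cells to be myelinating at day 30.

4. Establish comparable OPC labeling across genotypes and measure receptor deletion directly, because recombination in about half of OPCs dilutes phenotypes.

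5. Use Kang without Tau-mGFP for OPC density and for confirmation, as its deletion is more complete. Start EdU water (0.2 mg/mL) on day 7 and continue for about 24 days. Once nearly all OPCs prove labeled, compare densities of cells positive for both EdU and CC1.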